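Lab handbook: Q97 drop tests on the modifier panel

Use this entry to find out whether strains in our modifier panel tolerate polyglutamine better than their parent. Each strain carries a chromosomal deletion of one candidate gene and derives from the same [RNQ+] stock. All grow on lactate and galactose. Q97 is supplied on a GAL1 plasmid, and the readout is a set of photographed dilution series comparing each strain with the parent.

Spot these strains directly from lactate. An overnight galactose preculture is useful when a suppressor gene is induced together with Q97 and cannot act before aggregates form. In this panel, the modification is a deletion that is in effect long before induction. No suppressor has to catch up, so the ordinary test applies.

1. Transform each strain and the parent with the Q97 plasmid and, separately, with empty vector. The vector series reveals growth differences unrelated to polyQ.
2. Pick at least three independent transformants of each, so that one unusual clone cannot decide the result.
3. Grow them in selective lactate at 30°C to mid-log phase, keeping their histories alike. Lactate leaves Q97 uninduced while allowing a prompt response to galactose.
4. Adjust all cultures to the same optical density and prepare tenfold dilutions. Equal starting numbers make the spots comparable, and dilution exposes partial effects.
5. Spot equal volumes on selective 2% galactose and 2% glucose, with the parent on every plate to control for differences between plates.
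6. Incubate at 30°C and photograph after two to four days, using the same times for all strains being compared.
7. Inspect the glucose plates first. These cells have not been induced, so uneven spots point to loading errors or a growth defect caused by the deletion.
8. Score suppression when all transformants of a strain outgrow the Q97 parent on galactose, allowing for their growth with empty vector. Rare colonies that are equally frequent in the parent are background.
9. Confirm positives with fresh transformants and check Q97 expression, because a deletion that weakens GAL induction also improves growth.
10. Compare Rnq1 in supernatant and pellet fractions. A strain that has lost the prion will resist Q97, but that does not show that the deletion protects cells that retain it.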